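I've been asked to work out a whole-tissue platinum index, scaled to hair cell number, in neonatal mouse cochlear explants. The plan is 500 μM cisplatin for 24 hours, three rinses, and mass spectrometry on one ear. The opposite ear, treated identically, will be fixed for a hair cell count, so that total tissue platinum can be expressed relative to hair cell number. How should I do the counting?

My first thought is MYO7A staining, but the drug I'm measuring also acts on the cells I have to recognise. Whenever a treatment can drain cells of their identifying molecule, a count based on that molecule comes up short. Blood analysers have this trouble with isolated neutrophils, which release the enzyme used to classify them and are then mistaken for monocytes.

Here the missed cells would shrink my divisor. Platinum relative to hair cell number would look enormous, and I might report heavy accumulation when only the staining had changed.

This particular exposure is known to leave MYO7A barely detectable in hair cells that are nearly all still present. The cause is probably inhibited protein synthesis. Staining recovers almost fully after 24 hours without drug, but waiting would put my two ears on different schedules.

So I'll fix at the end of exposure and label with phalloidin and a nuclear dye. In confocal stacks, I'll count each bundle or cuticular plate that sits over an intact nucleus, with no requirement for MYO7A. Side views will keep supporting cell nuclei out of the tally, and in untreated explants I'll check that this count agrees with the MYO7A count.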